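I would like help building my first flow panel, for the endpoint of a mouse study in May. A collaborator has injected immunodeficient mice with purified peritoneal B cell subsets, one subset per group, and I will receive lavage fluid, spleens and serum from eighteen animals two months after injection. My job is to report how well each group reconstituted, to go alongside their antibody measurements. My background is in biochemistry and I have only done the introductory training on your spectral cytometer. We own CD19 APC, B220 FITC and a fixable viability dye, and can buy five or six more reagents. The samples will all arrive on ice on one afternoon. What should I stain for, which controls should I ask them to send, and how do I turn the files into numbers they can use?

I'd buy CD5 PE, IgM PE-Cy7, CD11b BV605, CD23 BV421, Fc block and counting beads, checking the colours against the cytometer's lasers and your viability dye. CD19 and IgM identify B cells. B1 cells are B220-low, CD23-negative and mostly CD11b-positive in the peritoneum, with dim CD5 separating B1a from B1b. Splenic B1 cells largely lack CD11b, so add CD43 if funds stretch.

Ask for lavage and spleen from two uninjected hosts and a wild-type mouse, plus the injected cell numbers, sort purities and lavage volumes instilled and recovered. Samples should arrive unfixed in medium with 2% serum, with mouse IDs matching the sera. Confirm the host strain too: in Rag knockouts, mature B cells must be donor-derived, but hosts with their own B cells need a congenic marker such as CD45.1.

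Titrate and rehearse on wild-type cells in April. You'll need single-stain references, unstained cells from each tissue for autofluorescence, and controls omitting just CD5 or CD23 to place those gates.

On the day, freeze the serum, strain the spleens and lyse their red cells. Stain a recorded fraction of each sample, up to two million cells, with viability dye in PBS, then Fc block for ten minutes and antibodies for 25 minutes on ice. Wash, and add beads just before running. With 36 samples plus controls, use plates and book three hours. If time is short, fix in 2% formaldehyde for 15 minutes, wash and run next morning, treating references identically.

After unmixing, gate live singlets, then CD19-positive, IgM-positive cells, aiming for 1,000 B cells or more. Gate B1 cells without using CD5, then split them by CD5. Total cells equal cell events divided by bead events, multiplied by beads added, divided by the fraction stained. Correct lavage for volume recovered.

Give them one row per mouse and tissue, with total B cells, subset counts and percentages, and plot individual mice with group medians. Count B1a and B1b separately in every mouse, whatever it received. Over two months, B1a recipients can end up with both, through CD5 loss or outgrowth of sort contaminants, so comparing groups or dividing antibody by total B cells can hide a subset difference. This may not happen in every system, so check your counts first. If the grafts are mixed, plot each mouse's specific IgM against its peritoneal B1a, B1b and total B1 counts, looking for trends within each group.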